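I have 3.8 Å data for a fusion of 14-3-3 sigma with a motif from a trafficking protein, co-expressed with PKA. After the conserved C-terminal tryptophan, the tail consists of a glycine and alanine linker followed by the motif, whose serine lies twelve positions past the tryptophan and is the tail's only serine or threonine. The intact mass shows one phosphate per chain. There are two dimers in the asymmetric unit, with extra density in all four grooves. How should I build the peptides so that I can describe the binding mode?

The usual approach is to copy a known complex and put the consensus phosphoserine in the pocket. Its flaw is that it assumes the register and direction, which a 3.8 Å map can barely check. That matters when a linker has a serine just before the motif's arginines. PKA can apparently phosphorylate it, and the segment may then bind backwards. The evidence for this is limited, but such constructs deserve a residue count from the folded domain and refinement of each candidate in both directions.

Your linker contains only glycine and alanine, and the whole tail has a single residue that PKA can modify. There is no rival site, so the usual approach is right here.

1. Refine the four 14-3-3 cores without peptide and calculate difference maps, so that your first view of the grooves is free of peptide bias.
2. Confirm that each strong pocket peak joins an extended stretch of density. An isolated peak could be sulfate from the crystallization solution.
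3. Superpose a well-resolved 14-3-3 phosphopeptide complex on each subunit and copy its peptide backbone in the normal direction.
4. Put your motif's phosphoserine in the pocket and number the neighboring residues from it. Trim side chains and terminal residues that lack density.
5. Connect each peptide to its parent subunit wherever the linker is visible. Look at symmetry mates too, because tails often bind a neighboring dimer. Twelve positions are enough for normal binding. Leave disordered linker residues unbuilt.
6. Refine with reference-model and noncrystallographic symmetry restraints, then inspect geometry and omit density in each groove.

You can then report a conventional complex with the intended phosphoserine bound, noting that individual side-chain contacts are uncertain at this resolution. You do not need reversed models or another construct, and this linker is a good one to reuse.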